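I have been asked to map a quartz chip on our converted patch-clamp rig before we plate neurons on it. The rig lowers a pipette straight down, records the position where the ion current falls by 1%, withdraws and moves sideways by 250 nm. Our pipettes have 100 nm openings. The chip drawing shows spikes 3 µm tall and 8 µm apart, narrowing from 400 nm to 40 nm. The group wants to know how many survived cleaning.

My first thought was to count peaks, but would a standing spike stop this pipette? The rig is effectively a hopping ion conductance microscope, so it registers only surfaces that obstruct the current. A wall running alongside the pipette hardly does that. The probe could descend to the quartz floor, and I would score a healthy spike as missing.

The wall angle from vertical is arctan[(base width − tip width)/(2H)], with H the height. I get arctan(360/6000), or 3.4°. The apex is also narrower than the opening and far smaller than my step. I should expect an almost flat map even from a perfect chip. Smaller steps would sample the apex more often without making the walls easier to sense.

My plan is therefore as follows.

1. I will remount the pipette and its approach actuator together at θ = 35° above the chip, so that the opening faces the walls more directly.
2. Withdrawal must exceed H/sin θ, or about 5.2 µm. This is a geometric estimate for isolated spikes, so I will allow 6.5 µm.
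3. Each spike will hide a strip of length H/tan θ, about 4.3 µm, which falls short of its neighbour. Turning the chip will expose the hidden faces.
4. Raw spikes should resemble steps. I will correct the slope and rotate the coordinates, taking height as w sin θ + u cos θ, where w points back along the pipette and u is perpendicular and upward.
5. I will compare spacing and shape with electron micrographs and measure noise on a calibration grid at 35°, since tilting may increase it.

Evidence for this disappearance is limited, with no established cutoff angle, and sideways contact remains possible. Before counting anything, I will try my aperture, setpoint and step size on a known intact array and inspect it for damage afterward.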